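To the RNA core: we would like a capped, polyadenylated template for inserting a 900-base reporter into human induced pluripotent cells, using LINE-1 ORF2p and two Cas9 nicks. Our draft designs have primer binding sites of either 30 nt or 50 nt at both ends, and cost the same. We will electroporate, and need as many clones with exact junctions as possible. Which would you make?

Both drafts depend on base pairing to direct an enzyme that has its own taste in templates. Where such an enzyme also accepts mismatches, it can start in the wrong place, and a longer match may help the right place compete. That reasoning cannot tell us whether more length keeps helping.

For ORF2p, the distraction seems to be the poly(A) tail. Starting there leaves surplus sequence at the first-strand junction without extinguishing the reporter. This makes your longer design tempting, but it could cost you clones.

We would make the 30 nt version. In HEK293T cells, 13 nt at the first-strand site gives roughly 50% clean reads, against over 95% at the other end. About 30 nt brings that near 80% at much the same efficiency, but 50 nt makes insertion less frequent. The evidence is slim, and we only suspect that your cells will behave alike. Please run two independent pilots, measuring insertion rate and each junction's indel-free fraction. Check faulty first-strand reads for sequence from between the binding site and the tail before scaling up.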